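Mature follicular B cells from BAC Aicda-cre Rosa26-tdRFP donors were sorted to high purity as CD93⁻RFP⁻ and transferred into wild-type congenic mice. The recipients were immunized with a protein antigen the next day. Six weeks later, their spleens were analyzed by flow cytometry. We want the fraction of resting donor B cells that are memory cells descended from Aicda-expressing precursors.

Suppose a fraction b of cells enters maturity already labeled, and a fraction m of the resting pool descends from later Aicda expressers. The labeled fraction is then f = m + b(1 − m). In intact young mice, developmental labeling can make the second term dominate, although reports vary and transitional cells should be checked.

These donor cells were mature and RFP-negative at transfer, and the hosts cannot generate labeled cells. Thus b is effectively zero and m = f. Count RFP⁺ cells among donor CD38⁺GL7⁻CD138⁻hCD2⁻ B cells as usual, retaining every isotype.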